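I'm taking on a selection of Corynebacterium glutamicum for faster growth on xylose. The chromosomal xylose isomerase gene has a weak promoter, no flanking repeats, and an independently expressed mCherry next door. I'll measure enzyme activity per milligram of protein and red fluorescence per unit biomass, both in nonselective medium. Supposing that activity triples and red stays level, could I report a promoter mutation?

Denser cultures could give more activity, but normalising to protein takes care of that. What bothers me is excluding one explanation because an optional consequence is missing. Any test built that way rejects some real cases. I remember that the enzyme AirID labels other proteins with biotin without detectably labelling itself, possibly for want of accessible lysines, so a self-labelling test wrongly fails it.

Copying mCherry is similarly optional. A duplication covering only the isomerase gene would be favoured on xylose, and I would mistake it for a better promoter. E. coli produces such marker-free duplications even without flanking repeats. I don't know how often this organism does.

Level red therefore wouldn't establish one copy, and I couldn't report a promoter mutation yet. I'll take DNA before much unselected growth, measure the isomerase gene by qPCR against a distant single-copy locus and the ancestor, and sequence its promoter. About three copies with an ancestral promoter would point to amplification alone, which I'd confirm by sequencing the junction.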